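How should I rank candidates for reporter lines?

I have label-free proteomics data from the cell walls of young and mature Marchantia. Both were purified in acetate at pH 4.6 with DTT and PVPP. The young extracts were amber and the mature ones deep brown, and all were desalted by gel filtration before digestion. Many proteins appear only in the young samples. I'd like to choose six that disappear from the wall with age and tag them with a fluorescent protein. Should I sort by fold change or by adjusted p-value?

Neither ranking is trustworthy yet, because age is confounded with browning. Older thalli contain more phenolics, and once oxidized, these can couple to proteins and make them harder to recover or recognize. Some of your missing proteins may still be in the plant. DTT does not stop this in acidic buffer, and your gel filtration did not undo it.

Prepare both ages again from fresh tissue. Before any disruption, add 10 mM TCEP (tris(2-carboxyethyl)phosphine), which tolerates low pH, to buffer containing 20 mM DTT, about 1% PVPP and protease inhibitors. Reset the pH to 4.6 and purify as before. Budget about 4 g per young replicate and 35–40 g per mature one, since mature yields stay low.

Send the samples only when they are no darker than light brown and give consistent, distinct gel bands. Then filter by adjusted p-value and rank by effect size, inspecting proteins with missing values separately.

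TCEP visibly limits browning, but it is not known to equalize recovery between ages. Treat the shortlist as provisional until your reporters confirm it.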